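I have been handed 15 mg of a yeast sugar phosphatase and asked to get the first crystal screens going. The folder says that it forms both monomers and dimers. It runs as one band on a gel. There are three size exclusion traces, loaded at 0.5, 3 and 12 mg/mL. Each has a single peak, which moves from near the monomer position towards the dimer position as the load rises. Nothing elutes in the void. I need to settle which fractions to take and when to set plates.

Most people would pool the peak, concentrate it and set trays the same day. Is there any reason for me to do otherwise?

The mention of two states makes me pause. If a pure protein gives resolved monomer and dimer peaks, any exchange is slow compared with the run. A small dimer peak might then grow into the larger one over a few days at 4 °C. I would age part of the batch, separate it again and screen both pools immediately, because perhaps only one would crystallize, and only while fresh.

But these traces each show one peak, and its position follows concentration. That points to molecules associating and parting many times on their way down the column, so that they elute at an average position. Fractions from the front and back would become the same mixture once I brought them to the same concentration. Days in the refrigerator would supply no extra dimer either, since the balance is already reached within the run. The ordinary route is right.

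Here is what I will do.

1. I will get the screening plates ready and equilibrate the preparative column in the buffer used for the traces.
2. I will spin the sample to remove particles and load it.
3. I will check fractions across the peak on a gel and combine the clean ones into one pool.
4. I will concentrate that to about 10 mg/mL, if it stays soluble, spin it again and measure its absorbance at 280 nm.
5. I will set our standard screens that day, recording concentration, buffer and temperature.
6. I will flash-freeze the remainder in small aliquots for optimization.
7. I will inspect the drops regularly and keep the trays for months. If nearly all stay clear I will raise the protein concentration, and if nearly all precipitate I will lower it.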